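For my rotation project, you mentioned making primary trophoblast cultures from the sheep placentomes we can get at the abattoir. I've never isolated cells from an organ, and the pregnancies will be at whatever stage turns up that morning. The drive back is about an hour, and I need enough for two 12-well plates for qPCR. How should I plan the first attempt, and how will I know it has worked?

Treat the first attempt as practice, using one or two uteri, ideally midpregnancy. Transport them closed and cool, and record crown-rump length, since stage affects expression.

Open aseptically, peel fetal cotyledons from maternal caruncles, then wash and mince 10 to 20 g of villi. Digest in 1 mg/mL collagenase with 0.1 mg/mL DNase at 37°C for 30 to 45 minutes. Strain at 100 µm and enrich on Percoll, brake off, keeping every fraction.

Aim for 12 million cells above 80% viability. Seed 500,000 per collagen-coated well in DMEM/F12 with 10% serum, antibiotics and amphotericin, plus spare coverslips.

Success at 48 hours means epithelial islands with some binucleate cells, mostly cytokeratin-positive and vimentin-negative. Maternal epithelium also has cytokeratin, so confirm with placental lactogen qPCR. If yields disappoint, try explant outgrowths.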